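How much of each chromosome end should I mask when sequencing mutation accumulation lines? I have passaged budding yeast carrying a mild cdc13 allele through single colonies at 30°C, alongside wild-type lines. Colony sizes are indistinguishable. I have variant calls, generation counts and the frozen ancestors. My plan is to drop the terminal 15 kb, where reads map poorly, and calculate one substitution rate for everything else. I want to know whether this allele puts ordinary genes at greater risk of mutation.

A single pooled rate could declare the allele harmless while genes 30 to 70 kb from the ends mutate several times faster. The much larger interior dilutes their signal. Normal colonies offer no reassurance, because a minority of cells with long single-stranded tracts can supply most mutations there. The fold increase is roughly 1 + p(h − 1), where p is the fraction of surviving divisions exposing a site and h is its relative mutability. For illustration, p = 0.01 and h = 300 give about fourfold.

1. Mask by mapping quality, then bin by distance to the nearest telomere: under 40, 40–60, 60–90 and over 90 kb. This matters most.
2. Divide each bin's substitutions by its callable bases and total generations. Compare with the same wild-type bin, with confidence intervals, and flag clusters that may be single events. Provisionally expect about fourfold at 50 kb, twofold at 70 kb and no excess past 90 kb. This guide comes from one allele on one arm, so yours may differ.
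3. Check the mutant ancestor for Ddc1 foci at 30°C.
4. If counts are sparse, delete native CAN1 in the ancestors and insert it at several distances, including one beyond 90 kb. Maintain at 23°C, grow at least twelve cultures each at 30°C, and select at 23°C. Use more for effects of twofold or less.
5. Solve μ = f/ln(Nμ) for the rate, using mutant frequency f and final cell number N. Compare medians with 95% confidence intervals. Beyond the last essential gene, link ADE2 and use low adenine to separate white mutants from red arm losses.
6. Confirm exposure. Deleting REV3 should remove the excess. Ultraviolet light at about 45 J/m² should produce double mutants in linked reporters specifically in the capping mutant, at pyrimidines of the unresected strand.
7. Inspect inverted repeats in the affected zone for rearrangements, which substitution calls miss.

The resulting boundary shows how far resection reaches in survivors. It does not give the typical tract length.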